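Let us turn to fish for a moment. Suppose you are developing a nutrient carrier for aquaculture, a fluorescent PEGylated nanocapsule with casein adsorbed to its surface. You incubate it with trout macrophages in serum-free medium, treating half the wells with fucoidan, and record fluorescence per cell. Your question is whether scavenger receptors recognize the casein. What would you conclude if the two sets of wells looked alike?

It is tempting to say that the receptors play no part. But you would be assuming that fucoidan only blocks. In serum-free mouse RAW 264.7 macrophages, a saturating dose actually boosts uptake of naked polymersomes, for reasons nobody knows. A boost plus a block can look like nothing happened.

Does that apply to trout? The evidence is too narrow to say, so ask your cells. Split each fish's washed macrophages among naked and casein-coated capsules, each with vehicle or fucoidan titrated to saturation. Keep serum out. Take away the cells' own fluorescence, then divide the treated median by the vehicle median for each capsule.

Look at the naked ratio first. If it is above one, your flat coated result may be hiding blockade. A coated ratio below one would then favor casein recognition, while two equally raised ratios would not. Formally, you test the interaction between coating and treatment on log fluorescence. Before naming a receptor, check that the cells stay healthy and retain it, and confirm its role independently.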